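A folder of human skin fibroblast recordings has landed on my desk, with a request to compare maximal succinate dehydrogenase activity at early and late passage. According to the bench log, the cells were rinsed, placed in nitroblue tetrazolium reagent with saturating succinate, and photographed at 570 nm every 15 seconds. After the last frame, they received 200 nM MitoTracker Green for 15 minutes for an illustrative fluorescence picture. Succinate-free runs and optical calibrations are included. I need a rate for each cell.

Seeing MitoTracker Green in the log makes me check the order of events. When it is loaded ahead of this assay, it can reduce maximal activity, and extensive washing does not prevent the loss. Here it went on after the final absorbance frame. The cells were unlabelled throughout the recording, so I can analyse these rates as usual, with no adjustment or new cultures.

I will outline each cell, leave out its nucleus, and plot calibrated optical density against time. I will fit the straight portion, which I expect to last roughly eight minutes, and take away the slope of the corresponding run without succinate. The formazan production rate is then the net change per minute divided by (26,478 M⁻¹ cm⁻¹ × path length in cm). For path length I will use the optical slice thickness, after confirming in the calibration files that optical density scales with it.

Then I will summarise the cells within each culture and compare early with late passage. My report will present the results as maximal enzyme capacity under these assay conditions.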